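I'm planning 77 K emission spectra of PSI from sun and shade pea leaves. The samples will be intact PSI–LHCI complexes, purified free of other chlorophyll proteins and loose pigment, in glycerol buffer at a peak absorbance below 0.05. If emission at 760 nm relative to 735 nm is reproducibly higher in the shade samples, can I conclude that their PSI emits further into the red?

Reabsorption is the usual objection, but your samples are too dilute for it to matter. Assigning a wavelength to one emitter can also fail if a second contributes there, as when flavonols, probably glowing within host cells, are counted as fluorescent parasites. In whole leaves, PSII's long tail outruns the PSI band and could raise your ratio. That is why leaf work needs detection at the Fv/Fm minimum, around 750 nm, and a fitted PSII share.

But that requires PSII in the sample, and your purification removes it. The light at both wavelengths belongs to PSI–LHCI. Subtract your ordinary buffer blank, compare the ratios, and read a higher one as redder emission from the complex.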